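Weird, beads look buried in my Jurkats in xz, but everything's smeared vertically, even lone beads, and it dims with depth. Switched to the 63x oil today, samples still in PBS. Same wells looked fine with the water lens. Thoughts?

That's almost certainly spherical aberration from refractive index mismatch. Focusing from oil (about 1.52) into PBS (1.33) blurs z and loses signal with depth, so touching beads can look engulfed. The smeared lone beads give it away.

Go back to the water lens, with its correction collar, if present, set for your coverslip. Reimaging one buried bead should settle it. If you need oil, stay within a few microns of the glass, or mount fixed samples in a medium near 1.52, using a spacer to avoid squashing them.

Don't measure engulfment from today's stacks, because rescaling z corrects the stretch but leaves the blur. Jurkats can engulf anti-CD3 beads, so if any still look buried with the water lens, stain unpermeabilized samples with a secondary against the bead's coating antibody. Fully enclosed beads stay unlabeled. If those are common, image synapses on anti-CD3-coated glass instead.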